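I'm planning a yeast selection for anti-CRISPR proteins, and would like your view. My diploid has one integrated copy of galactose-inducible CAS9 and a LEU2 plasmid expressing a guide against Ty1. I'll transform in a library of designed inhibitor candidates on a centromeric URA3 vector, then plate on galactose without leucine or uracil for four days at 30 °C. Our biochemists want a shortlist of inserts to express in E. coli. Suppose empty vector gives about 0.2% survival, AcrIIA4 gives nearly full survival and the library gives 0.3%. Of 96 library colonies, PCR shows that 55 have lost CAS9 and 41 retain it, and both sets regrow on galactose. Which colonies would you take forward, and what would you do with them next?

Put the two survival rates side by side. Empty vector gives 0.2% and the library gives 0.3%, so roughly two thirds of your colonies would be expected without any inhibitor. The excess might represent real activity, although so small a difference could also be plating variation.

Is the selection itself faulty? Nearly full rescue by AcrIIA4 shows that an inhibitor can work here. Escape by target mutation is implausible, because Ty1 offers many cutting sites. The easier escape is to disable the cutting machinery, and a diploid can readily lose its single CAS9 copy through recombination or chromosome loss. That accounts for 55 colonies, whose survival tells us nothing about their inserts.

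It is tempting to call the other 41 hits. If the excess is real, about 32 of your 96 colonies could contain inhibitors, and they would lie in this group. But a PCR band does not show that Cas9 works. A point mutation, a damaged guide cassette or defective galactose induction could each leave the band intact, and selection for leucine only preserves the marker. Regrowth cannot distinguish these cases, as the colonies lacking CAS9 demonstrate.

What we need to know is whether protection travels with the library plasmid. Sequencing alone would identify passengers as readily as inhibitors, while sending everything to the biochemists would make protein purification do the work of a simple yeast plating. With only 41 candidates, individual retesting is manageable.

Take the 41 CAS9-positive colonies, recover their URA3 plasmids through E. coli, and retransform each into fresh selection cells kept on glucose. Measure survival on galactose relative to glucose, alongside empty vector and AcrIIA4, then sequence and shortlist only inserts that raise survival far above background. I am confident that this will remove nearly all host escapes, but much less sure how many inserts will pass, and direct inhibition of Cas9 will remain for your biochemists to establish.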